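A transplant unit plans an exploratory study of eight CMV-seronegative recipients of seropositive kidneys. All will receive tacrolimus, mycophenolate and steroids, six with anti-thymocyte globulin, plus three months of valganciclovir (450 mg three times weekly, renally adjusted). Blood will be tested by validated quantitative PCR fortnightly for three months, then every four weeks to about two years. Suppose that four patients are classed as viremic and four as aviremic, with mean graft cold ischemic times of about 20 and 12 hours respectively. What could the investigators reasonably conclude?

Sampling drops to every four weeks just as prophylaxis ends and CMV risk peaks, so a brief or very low-level episode could be missed. However, these recipients have no prior CMV immunity and are heavily immunosuppressed. Primary infection in such patients usually produces viral loads well above the detection limit for weeks, often with symptoms that prompt extra testing. Repeated negative results over two years are therefore good evidence that no substantial viremia occurred. A missed blip would not undo that distinction, and both groups were tested on the same schedule.

The investigators can reasonably report that half of the cohort developed detectable viremia, and that those patients' grafts had about eight hours more cold ischemia on average. This fits the idea that ischemia-reperfusion injury promotes reactivation of latent virus in the donor kidney. With four patients per group, the association could reflect chance or other donor and treatment differences, so they should show individual times and anti-thymocyte globulin use, and present it as a hypothesis for a larger study.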